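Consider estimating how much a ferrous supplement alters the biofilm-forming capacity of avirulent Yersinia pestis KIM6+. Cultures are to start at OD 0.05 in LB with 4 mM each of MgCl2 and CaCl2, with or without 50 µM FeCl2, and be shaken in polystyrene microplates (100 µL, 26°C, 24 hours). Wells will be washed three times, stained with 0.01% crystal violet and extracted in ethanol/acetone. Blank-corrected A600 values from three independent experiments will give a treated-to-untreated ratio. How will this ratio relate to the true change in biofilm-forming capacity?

Crystal violet reports total attached material, so if iron slowed growth, weaker staining could simply mean fewer bacteria. To distort your ratio, though, the supplement would need to change growth appreciably over the 24 hours. That is unlikely at 50 µM, a modest dose in rich medium, where peptides bind iron and shaking encourages oxidation to poorly soluble ferric forms. LB already supplies enough iron for growth, so a large boost is also unlikely. Reading culture density before washing would confirm this on the same plates.

Precipitated iron could also retain dye and inflate the treated signal. However, each well receives only 5 nmol, or about 0.3 µg of iron, and three washes should remove most loose deposits. Any remaining background should be small beside a developed KIM6+ biofilm at 26°C, and blanks containing the matching medium will account for it. The calcium and magnesium are the same in both arms.

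Your ratio should therefore track the true change in biofilm-forming capacity under these conditions, in both direction and approximate size. A ratio of 0.6, for example, can reasonably be read as roughly 40% less attached biofilm, and a ratio near one as little or no effect.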